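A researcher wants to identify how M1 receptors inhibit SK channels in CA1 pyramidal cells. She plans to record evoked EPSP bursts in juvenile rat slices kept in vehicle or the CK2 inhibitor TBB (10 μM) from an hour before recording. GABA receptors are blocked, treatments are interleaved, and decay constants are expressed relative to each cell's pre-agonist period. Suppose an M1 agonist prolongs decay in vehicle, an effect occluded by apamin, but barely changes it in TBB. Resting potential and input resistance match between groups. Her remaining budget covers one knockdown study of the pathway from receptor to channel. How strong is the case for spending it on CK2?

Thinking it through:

Apamin occlusion supports SK channels as the target in vehicle, interleaving makes slice ageing an unlikely explanation, and GABA blockade removes changes in inhibition. CK2 is also plausible, since it phosphorylates SK-bound calmodulin and lowers the channel's calcium sensitivity. The question is whether losing the response in TBB shows that M1 signals through it.

During that hour of pretreatment, the channel complex keeps working. Its associated phosphatase, PP2A, continues removing phosphate while CK2 is blocked, which should make SK more sensitive to calcium before the agonist ever arrives. An EPSP burst then supplies substantial calcium through NMDA receptors and may drive those sensitized channels close to saturation. M1 could still reduce their sensitivity through another route, such as PKC, yet barely change the decay. Alternatively, TBB is imperfectly selective, and if prolonged exposure reduces the calcium entry feeding SK, there may be little SK contribution left to inhibit.

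Matching resting potential and input resistance excludes neither possibility, because these channels are mostly closed at rest. Normalizing to the pre-agonist period hides any shift too, since that period is already in TBB. A knockdown would produce a similar sustained loss of CK2 activity, so it could reproduce the result and leave exactly the same ambiguity.

I would call the case weak as it stands, although CK2 could still be the mediator. Before committing the money, she should compare the raw pre-agonist decay constants she will already have, and test apamin alone in TBB and vehicle. Similar baselines and similar apamin effects would make CK2 a reasonable bet. If either differs substantially, TBB has probably changed the starting state of the assay, and this result would not justify spending her only knockdown on CK2.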